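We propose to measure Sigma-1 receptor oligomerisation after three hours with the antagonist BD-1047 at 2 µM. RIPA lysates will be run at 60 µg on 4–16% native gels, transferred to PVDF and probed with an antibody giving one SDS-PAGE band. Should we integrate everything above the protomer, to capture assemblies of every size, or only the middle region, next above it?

The first option assumes that selectivity shown under one condition holds under another. When a reporter meets molecules it was never screened against, their signals get added to its target's. The biosensor Nb37, for instance, is used to report the signalling protein Gs but also responds to Gq/11 activation, exaggerating Gs activity wherever both occur.

Your antibody's credentials come from denatured protein, whereas you will show it native complexes. If background up there equalled all the specific signal, a true oligomer fraction of 10% would read as 55%, leaving the drug unable even to double it.

I recommend the second option. In this preparation a strong top band is probably non-specific, although its source is unknown: it can persist in knockout cells and recedes at lower loading. Please add wild-type and knockout lanes at 25 and 60 µg. Require the middle (O) and lower (P) regions to disappear in the knockout, and BD-1047 to move signal from P to O. Report O/(O+P) within each lane.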